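When you map JNK activity after genetic ablation, which cells look active depends on the schedule. In Drosophila wing discs with temperature-controlled hid expression and the transcriptional reporter puc-lacZ, expect these patterns, which are known only qualitatively:

- Straight after a 6 h pulse, caspases are active but the reporter is mostly unchanged.
- After a 6 h pulse and 6 h of recovery, the reporter rises in both dying and surviving cells.
- After a 16 h pulse and the same recovery, it rises in survivors but is strongly reduced in dying cells.

An overnight ablation alone would therefore suggest that only survivors ever respond, and dissecting straight after a short pulse would miss the response.

The causes aren't established. After a long pulse, apoptosis may deplete the reporter in cells that had activated JNK, or the cells dying by then may really have little JNK activity. The early lag could reflect late JNK activation or slow reporter build-up.

To see the reporter in dying cells, use a short pulse with recovery, accepting less killing. With ptc-Gal4 and Gal80ts, raise larvae at 18 °C, shift them to 30 °C for 6 h, and return them to 18 °C for 6 h before dissecting. These times work, but aren't known to be optimal. Compare with your usual schedule, discs fixed straight after the pulse, and identically shifted discs lacking hid.

Stain for cleaved caspase and mark the driver domain separately with GFP. Reporter-positive survivors lie inside that domain and were themselves exposed to Hid, so they don't prove signaling from dying neighbors.

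Active caspases with little reporter can also mean that you sampled too late. In eye discs after a 12 h hid pulse, the JNK reporter TRE-dsRed peaks around 6 h of recovery and has almost gone by 24 h, when many cells remain caspase-positive. Sampling at 0, 6, 12 and 24 h works there.

Undead clones expressing both hid and p35 are a different case, being positive for puc-lacZ two days after induction. Whether pulse length changes which cells are labeled isn't established for other tissues, other death triggers or direct readouts such as phospho-JNK. Compare pulse lengths and recovery times there too.

Before concluding that dying cells don't activate JNK, run a short pulse with recovery. If the labeled cells differ from those on your usual schedule, run a time course and report each pattern with its schedule. If they match, keep your schedule and limit the conclusion to the times sampled.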